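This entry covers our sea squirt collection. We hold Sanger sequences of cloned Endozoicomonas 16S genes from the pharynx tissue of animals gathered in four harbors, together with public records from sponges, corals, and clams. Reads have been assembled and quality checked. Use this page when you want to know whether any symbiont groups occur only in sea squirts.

1. Locate recurring differences among the 16S copies within complete genomes. Divergent copies can make one strain resemble several symbionts.
2. Label our clones and the public records by those positions, omitting unclear cases. Both sources mix copy types.
3. Align each type separately, because uneven sampling of copies can mimic or mask host preference. Roughly a third may lie outside the main type.
4. Run parsimony, Bayesian, and maximum-likelihood analyses, and report host groups only from their strict consensus. Around two-thirds of splits can still conflict between methods.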